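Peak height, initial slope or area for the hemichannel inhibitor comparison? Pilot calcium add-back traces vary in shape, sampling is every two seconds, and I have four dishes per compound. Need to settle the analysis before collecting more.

Use area under the baseline-corrected ΔF/F0 trace, over a fixed window starting at calcium addition. It tolerates varying shapes and averages out noise. Peak height depends on a frame or two and is compressed by indicator saturation. Initial slope is closest to influx rate in principle, but at two-second sampling a fast rise gives you only a few points, and those largely reflect mixing.

Take F0 from the 20 to 30 seconds before addition, after subtracting background. Choose the window from your pilot vehicle and full-block controls, covering the whole response that the blocker suppresses. Sixty seconds may do for a single brief peak, but keratinocytes can add a broad wave at two to three minutes that carries most of the area and needs up to ten minutes. Then lock the window and exclusion rules, such as focus loss or detachment, before collecting more.

Average the cells within each dish, including nonresponders, so that each dish contributes one value. Express results as percent inhibition between that day's vehicle and full-block controls. For statistics, analyse the areas before this normalisation, with day as a blocking factor and Dunnett's comparisons against vehicle. Plot every dish and report confidence intervals. Four dishes can reveal strong inhibition but will rarely rank similar compounds, so spread them over at least three independent days and use the pilot scatter to decide whether you need more.

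Keep peak height as a secondary measure, along with time to peak, which catches compounds that delay the response. Slope becomes the better primary measure if the rise spans at least five or six frames with reproducible delivery, especially if control responses approach saturation. An ionomycin addition at the end will show how close to that ceiling you are.

Before committing, overlay the pilot traces aligned to the actual addition time. If shapes differ mainly in onset, standardise the addition volume and speed. If some show a late second rise, include it provided your blocker suppresses it, and also report that phase separately, since it may be amplified by the cell. If it comes and goes among vehicle dishes, standardise the starting calcium, trying about 60 µM, because going too low can abolish the wave, at least in keratinocytes.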